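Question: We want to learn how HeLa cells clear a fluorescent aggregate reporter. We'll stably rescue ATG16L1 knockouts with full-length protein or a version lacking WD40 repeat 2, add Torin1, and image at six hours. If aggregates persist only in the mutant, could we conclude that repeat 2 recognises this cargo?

Best answer: No. You are removing part of a folded unit, and retained parts can suppress activities elsewhere. The adhesion protein talin can bind a partner better after losing a binding domain, possibly because that domain kept other sites hidden. Your leftover repeats could stall autophagy generally, mimicking failed cargo recognition.

Deleting repeat 2 can essentially abolish LC3 lipidation and prevent FIP200 binding despite sparing its site. Deleting the whole domain is milder, though it can delay induction by hours and depress basal turnover. Labs report differing effects, so check yours. Add a matched whole-domain deletion, test FIP200 binding and untreated turnover, and follow LC3 flux and clearance from one to 24 hours. If the larger deletion does better, suspect interference from the broken propeller.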